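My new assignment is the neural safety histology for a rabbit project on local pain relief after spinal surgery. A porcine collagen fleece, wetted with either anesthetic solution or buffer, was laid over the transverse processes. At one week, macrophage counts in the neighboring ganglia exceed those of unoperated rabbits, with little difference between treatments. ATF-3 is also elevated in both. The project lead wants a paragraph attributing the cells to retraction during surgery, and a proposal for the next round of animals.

Before I write that paragraph, I need to list what these rabbits had in common. They all had retraction, but they also all had fleece. In rats, collagen wetted with buffer can bring macrophages into nearby ganglia and nerves, apparently without contact. ATF-3 cannot rescue the retraction argument, since an operation alone can raise it equally while attracting fewer macrophages.

The next round therefore needs rabbits with the same retraction and no fleece, alongside both fleece groups. I will score ATF-3 around day 1 and macrophages per area in ganglion and nerve around day 7. My key number is buffer fleece minus no fleece. No fleece minus unoperated will measure the surgery, and anesthetic fleece minus buffer fleece will measure the drug. Extra macrophages with unchanged ATF-3 would point to the implant.

The rat evidence is slim, and my species and product differ, so I cannot assume an effect size. For now I will write that the anesthetic added no detectable macrophages, and that the wetted fleece may contribute but cannot yet be separated from surgery.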